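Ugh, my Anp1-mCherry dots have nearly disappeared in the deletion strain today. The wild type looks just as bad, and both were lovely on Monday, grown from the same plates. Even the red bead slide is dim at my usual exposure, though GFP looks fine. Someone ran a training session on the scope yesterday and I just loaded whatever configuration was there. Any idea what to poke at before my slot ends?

My best bet is that the training configuration changed the red light path. Dim beads put the fault in the microscope, and normal GFP makes shared optics unlikely, so your strains are probably fine.

Use the bead slide and check in this order:

1. Reload your own configuration, or open one of Monday's images and reuse its settings. Compare the metadata if that isn't an option.
2. Check the red filters and dichroic. You want excitation around 560 to 590 nm and emission around 600 to 650 nm. Look at manual turrets and sliders too, since software won't reset them.
3. Confirm that the 561 nm laser or yellow-green LED is on at Monday's power, with no extra attenuation.
4. Check that channel's gain, binning, camera or detector selection, and display range. Compare raw pixel counts, since contrast scaling can make a good image look dim.

On a widefield scope, the eyepieces split this quickly. Bright beads by eye point to the camera side, while dim ones point to the source or cube.

If nothing helps within ten minutes, message the trainer or facility manager, as the red source may need attention. Longer exposures can rescue a qualitative look, but don't compare those intensities with Monday's. Once the beads recover, save the configuration under your name and move to a fresh field of cells.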